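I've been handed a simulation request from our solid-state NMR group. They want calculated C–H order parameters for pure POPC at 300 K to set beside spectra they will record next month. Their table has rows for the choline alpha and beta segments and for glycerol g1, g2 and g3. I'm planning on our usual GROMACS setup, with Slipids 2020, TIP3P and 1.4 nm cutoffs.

Is there any reason for me to go back to the original parameters? There would be if the group wanted sn-1 chain order or positions measured against the esters. For this bilayer, the update has a larger sn-1 error and places the two esters at a common depth, with no hint of either in the area per lipid.

But the five rows in their table are all headgroup and glycerol order parameters. Those are where the update agrees better with NMR overall. Reverting would give them a poorer description of exactly what they requested.

So the work is routine. After equilibration I'll take the angle θ between each C–H bond and the membrane normal, and average (3cos²θ − 1)/2 over lipids and frames, keeping the hydrogens separate. I'll compare those values with their measurements at the same temperature. I'll describe any match as agreement in order parameters, since that doesn't guarantee correct glycerol conformations.

I'm keeping Slipids 2020 and our usual settings.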